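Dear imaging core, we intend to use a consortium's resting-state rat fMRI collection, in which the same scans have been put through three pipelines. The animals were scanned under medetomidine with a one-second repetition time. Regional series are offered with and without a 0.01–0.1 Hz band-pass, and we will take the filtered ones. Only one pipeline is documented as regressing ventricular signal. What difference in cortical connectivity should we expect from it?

Anaesthetic depth is the familiar worry in rats, but it is identical across pipelines that process the very same scans.

I would hold off predicting, because your expectation rests on the consortium's account of what it did. Processing records can say that a step ran when the files show otherwise. A comparison built on those records then contains an extra difference, which is silently added to the documented one.

There is a human precedent. In ABIDE, the "filtered" NIAK series are the same as the unfiltered ones, although the other three pipelines really are band-passed. The cause is unknown, so this is only a reason to check your collection. If one of your pipelines lacks its filter, you could mistake that for an effect of ventricular regression. Omission slightly blurs human networks, but I wouldn't assume the same size or direction in sedated rats.

Please take both variants from all three pipelines, with one atlas, and calculate each animal's maximum absolute difference between them. Zero identifies an option that changed nothing. Plot the spectra as well. Your sampling reaches 0.5 Hz, and properly filtered series should be strongly attenuated above 0.1 Hz. Ignore the lowest frequencies, which detrending also reduces.

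If the filters match, proceed to switching ventricular regression on and off within one pipeline. If they don't, first apply a single filter to all the unfiltered series and measure how much of each animal's gap in Fisher z survives.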